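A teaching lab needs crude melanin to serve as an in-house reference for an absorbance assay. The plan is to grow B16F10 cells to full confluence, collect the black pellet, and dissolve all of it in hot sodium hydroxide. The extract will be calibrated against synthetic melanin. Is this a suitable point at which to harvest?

Absorbance rises with dissolved melanin, which comes from the pigment stored in the cells. Dense cultures pellet black, so they are a good source.

Darkening is a concern when the cells must grow in an animal. In at least one B16F10 stock, black cells make smaller day 12 skin tumors in C57BL/6 mice than pale cells, which is why injection cultures are harvested by 80% confluence. This pellet will be dissolved, however, and pigment is the product you want. Harvest the full dishes, extract the melanin, and calibrate it as planned.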